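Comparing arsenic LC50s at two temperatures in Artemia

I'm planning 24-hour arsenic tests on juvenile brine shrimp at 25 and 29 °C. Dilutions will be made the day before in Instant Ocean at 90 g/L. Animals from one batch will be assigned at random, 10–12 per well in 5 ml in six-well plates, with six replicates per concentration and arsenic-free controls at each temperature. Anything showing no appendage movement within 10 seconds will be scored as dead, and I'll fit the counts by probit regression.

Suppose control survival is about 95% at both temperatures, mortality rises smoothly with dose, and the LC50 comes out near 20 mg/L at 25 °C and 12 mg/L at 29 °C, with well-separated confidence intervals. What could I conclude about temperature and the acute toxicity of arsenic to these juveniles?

The obvious reading is that arsenic is more acutely toxic at 29 °C, with about 40% less needed to kill half the juveniles. Random assignment from one batch, smooth dose responses and well-separated intervals all support that.

Oxygen shortage could undo this interpretation, because warm brine holds less oxygen while warm animals use more. If the 29 °C wells became seriously hypoxic, some of the apparent temperature effect could come from confinement. However, 5 ml in a six-well plate forms a layer only about 5 mm deep, with nearly 10 cm² exposed to air. A dozen juveniles would use roughly a few micrograms of oxygen an hour, which exchange across that surface can replace, especially as their swimming stirs the water. The extra four degrees lowers solubility by only about 5–6%, and Artemia tolerate low oxygen well. Your controls also have the same crowding and volume, yet survive equally well at both temperatures. They could not exclude mild stress on their own, but together with such shallow wells they make hypoxia an implausible cause of a shift this large.

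The straightforward conclusion holds. For these juveniles at 90 g/L, warming from 25 to 29 °C increases the 24-hour toxicity of arsenic about 1.7-fold, lowering the LC50 from about 20 to 12 mg/L.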